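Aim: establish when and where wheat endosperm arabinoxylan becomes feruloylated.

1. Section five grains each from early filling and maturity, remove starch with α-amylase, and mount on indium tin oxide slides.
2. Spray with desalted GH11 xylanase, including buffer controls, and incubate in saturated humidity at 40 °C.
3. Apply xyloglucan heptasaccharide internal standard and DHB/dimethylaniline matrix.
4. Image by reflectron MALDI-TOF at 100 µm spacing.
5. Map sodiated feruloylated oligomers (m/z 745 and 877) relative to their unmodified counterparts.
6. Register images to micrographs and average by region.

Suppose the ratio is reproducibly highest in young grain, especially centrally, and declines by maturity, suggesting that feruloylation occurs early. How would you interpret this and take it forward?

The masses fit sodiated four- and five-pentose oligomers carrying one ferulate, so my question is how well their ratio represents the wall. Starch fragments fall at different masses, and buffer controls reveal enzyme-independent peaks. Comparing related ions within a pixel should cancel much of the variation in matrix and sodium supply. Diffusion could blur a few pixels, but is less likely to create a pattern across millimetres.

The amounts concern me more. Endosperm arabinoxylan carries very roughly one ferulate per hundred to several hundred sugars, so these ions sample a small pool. With a target that scarce, even an abundant neighbour's isotope peak could swamp it, so a matching mass is not enough. What lies just below 745 and 877? Acetylation is common on xylans, and nothing in this preparation removes it. Five pentoses with one acetyl give a sodium adduct at 743.22, and six give 875.26. Each has an M+2 peak of about a tenth its height, only about 0.01 dalton from a feruloylated target. Separating them needs resolving power near 70,000, beyond routine reflectron imaging.

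An acetylated oligomer ten times stronger than the feruloylated one would thus supply half the apparent signal. If young central walls are the most acetylated, that alone could draw this map and even reverse the true trend. Neither buffer controls nor the internal standard would expose it, because both species are real digestion products.

I would not yet conclude that feruloylation occurs early. I would repeat both stages with acetylxylan esterase added to the xylanase, avoiding alkali because it also removes ferulate. After confirming on a feruloylated standard that the esterase spares that group, I would raise its dose until 743 and 875 disappear from the youngest tissue, then recalculate the ratios from what remains at 745 and 877.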